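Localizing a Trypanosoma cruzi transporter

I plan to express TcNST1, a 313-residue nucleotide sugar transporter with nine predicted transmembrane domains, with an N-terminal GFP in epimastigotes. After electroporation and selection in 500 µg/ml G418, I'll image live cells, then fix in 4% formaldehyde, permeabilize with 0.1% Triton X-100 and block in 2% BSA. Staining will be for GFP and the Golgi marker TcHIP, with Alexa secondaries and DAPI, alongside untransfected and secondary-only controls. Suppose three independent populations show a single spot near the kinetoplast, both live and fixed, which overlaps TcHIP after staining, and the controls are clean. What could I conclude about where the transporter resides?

The tag deserves a look first, since GFP adds about 27 kDa to a protein of roughly 35 kDa. But GFP has no Golgi targeting signal, and on its own it spreads through the cytoplasm and nucleus. A Golgi about 0.5–1 µm across occupies roughly 1% or less of the cell, so a single dominant spot requires strong concentration that GFP would not supply. Cleaved GFP would give a diffuse signal, and a misfolded membrane fusion would most likely stay in the ER. Neither matches your pattern.

Expression under G418 selection could exceed the native level severalfold or more and saturate sorting. However, that should produce spillover into the ER, nuclear envelope or downstream membranes. For overexpression to mislead you, nearly all the visible protein would have to leave its true compartment and collect at the Golgi marker in three independent populations. That is unlikely, particularly for a transporter family that commonly supplies Golgi glycosylation.

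The region is also crowded, with the flagellar pocket and contractile vacuole within roughly a micrometre or two of the kinetoplast. Position alone would be ambiguous, but your lateral resolution of about 0.25 µm is enough to show an appreciable offset from TcHIP, although it cannot separate cisternae. Seeing the same spot live also means that fixation, Triton extraction and antibody binding did not create it.

You could conclude that GFP-TcNST1 localizes to the Golgi in epimastigotes, and that this is good evidence that TcNST1 is a Golgi-resident transporter. Describe it as the localization of the expressed fusion, and show the live image alongside the TcHIP overlay. The images would not assign it to particular cisternae or exclude a small, dilute ER pool, but the Golgi assignment stands with the experiment as planned.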